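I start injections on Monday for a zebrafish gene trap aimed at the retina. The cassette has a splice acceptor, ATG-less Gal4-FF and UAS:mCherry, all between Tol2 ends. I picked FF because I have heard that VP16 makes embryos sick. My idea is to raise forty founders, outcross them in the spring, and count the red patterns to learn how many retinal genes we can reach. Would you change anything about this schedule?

An empty spring screen could suggest that retinal genes are hard to trap, when your activator was simply too weak. Without an ATG, Gal4-FF is made only as a fusion at endogenous levels, and it can yield no lines at all. Gal4-VP16 fusions have not shown the overt toxicity you fear, so make that your default.

The evidence comes from one backbone, so check yours. Inject each version at 25 pg, with and without 25 pg of transposase mRNA. Photograph three-day embryos at identical settings, expecting darkness without transposase. If FF is dimmer, drop it and raise the brightest 20–30% of the VP16 embryos.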